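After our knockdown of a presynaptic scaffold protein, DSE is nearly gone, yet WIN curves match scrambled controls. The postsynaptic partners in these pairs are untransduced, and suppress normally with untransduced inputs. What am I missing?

My best bet is that CB1 signaling in the knockdown terminals is impaired in a way WIN misses. WIN is a high-efficacy agonist and probably needs only a fraction of the receptors, so its curve can look normal while 2-AG and partial agonists lose effect. This doesn't hold everywhere, so check it directly. Your untransduced inputs already argue that the postsynaptic side works.

The scaffold may also hold CB1 or its G proteins near the release machinery, so that losing it makes signaling too slow or too distant for DSE's few seconds of 2-AG. Next is faster 2-AG clearance, since MAGL is presynaptic and doesn't touch WIN.

To separate these, run bath curves for 2-AG (about 0.1 to 10 µM) and the partial agonist THC (0.01 to 1 µM) in knockdown and scrambled pairs. Stimulate at 0.1 Hz, since faster rates weaken partial agonists. Then try 1 to 3 second 2-AG puffs onto the contacts. Choose a puff that mimics DSE in controls, since a saturating one could hide the defect, and sample those EPSCs at about 0.5 Hz.

Weak 2-AG and THC responses indicate reduced CB1 function, though not necessarily fewer receptors. If bath responses match but puff responses are small or slow, pursue coupling speed. A baclofen puff, or the partial A1 agonist capadenoson (30 nM) in the bath, will test whether other Gi/o receptors are affected too. If bath 2-AG is weak, pretreat with JZL184 (1 µM, 30 minutes). Recovery of 2-AG sensitivity and peak DSE toward equally treated controls implicates clearance, but prolongation alone doesn't, because that happens normally. A deficit that survives JZL184 favors impaired CB1 signaling.

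If all responses are normal, endogenous 2-AG probably isn't reaching the receptors, either because they are misplaced or because the altered terminal has disorganized its own postsynaptic site. I'd then image CB1 and DGLα against an active zone marker at transduced contacts, ideally with super-resolution.

Before building on any of this, restore DSE with a knockdown-resistant construct, and confirm that the WIN curves came from transduced pairs, because untransduced inputs would mask a shift. Make the 2-AG fresh, as it isomerizes quickly in saline, and use separate coverslips for WIN and THC, which wash out poorly.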